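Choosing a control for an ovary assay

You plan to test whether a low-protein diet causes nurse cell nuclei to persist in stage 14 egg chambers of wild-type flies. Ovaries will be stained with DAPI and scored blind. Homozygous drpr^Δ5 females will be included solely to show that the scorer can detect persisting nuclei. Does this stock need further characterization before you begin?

The stock is suitable as it is. Its completeness as a null matters when someone draws conclusions from a mild phenotype, such as inferring that a second receptor shares Draper's job. Δ5 gives Western bands matching short Draper isoforms in adult heads despite negative brain and ovary staining, and whether those bands are active Draper is unresolved. An argument about redundancy would therefore call for a blot and a cross to a deficiency.

Here the mutant only has to supply egg chambers with persisting nuclei, and Δ5 shows that defect strongly. Your conclusion about diet comes from comparing wild-type flies on two foods. It would be the same whether Δ5 made some Draper or none.

Dissect and stain the control alongside both diet groups, code the slides, and apply the same staging criteria throughout. If the control's nuclei are hard to see, check the staining and staging before interpreting that batch. Keep Δ5 as the positive control and start the diet experiment.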